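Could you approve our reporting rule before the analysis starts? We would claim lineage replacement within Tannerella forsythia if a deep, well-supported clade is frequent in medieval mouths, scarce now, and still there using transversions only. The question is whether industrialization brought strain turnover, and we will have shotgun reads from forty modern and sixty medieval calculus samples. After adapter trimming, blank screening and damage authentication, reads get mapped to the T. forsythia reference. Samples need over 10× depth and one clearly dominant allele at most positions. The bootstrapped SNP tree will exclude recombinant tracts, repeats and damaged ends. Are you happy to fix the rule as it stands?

Ancient DNA damage could pull medieval samples together artificially, but trimming damaged ends and requiring the clade to survive with transversions alone largely removes that explanation. Blank screening and authentication address laboratory contamination, while masking repeats and recombinant tracts removes two further sources of misleading branches. None of these steps establishes that the mapped reads belong to T. forsythia.

Calculus contains related Tannerella species, and oral diversity, especially in the past, is incompletely represented by sequenced genomes. When only one reference is offered, reads from a relative can align to its conserved regions, and short ancient fragments do so particularly readily. Their differences are real substitutions, including transversions, so they can generate a deep branch with excellent bootstrap support. If that relative was common in medieval mouths and is scarce now, every condition of the rule could be met by a change in species composition.

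The sample filters do not close this gap. An abundant relative can provide more than 10× average depth while covering only part of the reference. Requiring a dominant allele rejects balanced mixtures, but a sample dominated by the wrong species looks just as clean as one dominated by the right one. Damage authentication would also pass, because the relative would be equally ancient. This may not have happened, but the rule as written cannot distinguish it from strain turnover.

Species identity can be tested with the same reads. Map them competitively against diverse T. forsythia genomes and the available relatives, then assess core-genome breadth and nucleotide identity, allowing for damage. True members should cover most of the core evenly at roughly 95% identity or above. Patchy coverage and greater divergence would also expose a relative missing from the panel.

The rule should be fixed only with that species requirement added for both periods. If the clade persists among passing samples and still declines, report lineage replacement within T. forsythia. If its members fail, withhold that claim and report a possible shift between Tannerella species.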